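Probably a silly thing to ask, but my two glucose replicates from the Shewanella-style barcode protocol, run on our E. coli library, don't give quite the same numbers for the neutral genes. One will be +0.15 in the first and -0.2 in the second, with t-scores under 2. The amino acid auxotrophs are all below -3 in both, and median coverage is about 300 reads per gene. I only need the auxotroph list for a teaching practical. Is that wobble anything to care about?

No, that wobble is normal, and your auxotroph list is fine to use. Fitness values are log2 ratios, so +0.15 and -0.2 amount to abundance changes of only about 10 to 15 percent over the whole experiment. Random sampling of cells, PCR and sequencing readily produce that much, and with absolute t-scores under 2, neither value is convincingly different from zero. Your auxotrophs have dropped at least eightfold in both replicates, and a median of 300 reads per gene is ample coverage.

For the practical, I would keep genes with fitness below -2 in both replicates and t below -4, then report the mean of the two fitness values. A cutoff of -3 also works if you want only the clearest examples. Check the names against EcoCyc and group them by pathway, because the same filter will also catch purine, pyrimidine and some vitamin biosynthesis genes, along with a few needed for growth on glucose.

Don't be concerned if a textbook gene is missing. Some have too few insertions to score, and others are covered by a second enzyme, as with argF and argI in K-12. Vitamin auxotrophs can also look mild because the cells carry over enough to last several generations.

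It would be worth giving the students a plot of one replicate against the other. The neutral genes will form a cloud around zero, with the auxotrophs well away in the lower left, which shows nicely how to tell noise from a real effect.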